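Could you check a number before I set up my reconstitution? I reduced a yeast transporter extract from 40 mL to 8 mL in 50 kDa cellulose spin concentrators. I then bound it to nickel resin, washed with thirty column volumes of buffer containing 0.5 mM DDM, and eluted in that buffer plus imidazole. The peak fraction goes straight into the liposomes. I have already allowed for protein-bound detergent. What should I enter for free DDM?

Enter 0.5 mM, the concentration in your elution buffer. Free detergent becomes uncertain when a sample is used directly after spin concentration, because retention depends on the device and starting concentration and cannot be predicted by comparing micelle mass with the cutoff. Your spin came before the nickel column, however. The long wash replaced the surrounding solution, including any accumulated micelles, and you have not concentrated the protein since. Multiply 0.5 mM by the volume of eluate you use, add your allowance for bound detergent, and carry on with the reconstitution.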